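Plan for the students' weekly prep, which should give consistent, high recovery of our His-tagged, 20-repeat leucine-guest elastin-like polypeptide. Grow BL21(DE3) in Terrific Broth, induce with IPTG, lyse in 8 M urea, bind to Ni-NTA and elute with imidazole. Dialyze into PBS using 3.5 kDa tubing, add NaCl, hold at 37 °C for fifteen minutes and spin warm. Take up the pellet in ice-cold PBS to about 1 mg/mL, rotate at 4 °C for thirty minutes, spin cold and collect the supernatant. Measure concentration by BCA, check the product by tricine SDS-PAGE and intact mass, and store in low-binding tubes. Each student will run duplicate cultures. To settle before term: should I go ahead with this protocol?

The early steps suit this polypeptide. Urea does little harm to a chain with no fold to preserve, and Ni-NTA binding tolerates it. At roughly 10 kDa, the product should be retained by 3.5 kDa tubing and resolved on a tricine gel. BCA may misreport such an unusual sequence relative to albumin, but that bias should be consistent between preps.

A short elastin-like polypeptide might fail to separate at 37 °C, since shorter chains have higher transition temperatures. However, leucine is a strongly hydrophobic guest, and added salt lowers the transition further, so warm precipitation is likely to work. Some material might separate during dialysis, but it would still reach the warm pellet when the whole contents of the bag are transferred.

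The return to solution is less secure. The protocol assumes that thirty minutes at 4 °C reverses aggregation, as it often does for more polar variants. Leucine-rich chains can pack into dense aggregates that dissolve slowly, or only well below the temperature at which they formed, though results on this differ between labs. Cooling to 4 °C may provide little margin, particularly with residual salt in the pellet. Dilution to about 1 mg/mL helps, but does not ensure rapid dissolution.

Any product still aggregated would then be discarded after the cold spin, with losses depending on how each student dispersed the pellet. The supernatant could still show a clean band and the correct mass, while a low BCA reading might be blamed on expression. Duplicate cultures would share the same problem.

The protocol should be adopted after one precaution: pilot the redissolution before term, comparing thirty minutes at 4 °C with overnight on ice, and running each supernatant beside its urea-dissolved cold pellet. The class should use the shortest treatment that leaves little product behind, omitting thermal cycling if neither does. Incomplete redissolution is a credible risk to recovery, though its size is uncertain.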